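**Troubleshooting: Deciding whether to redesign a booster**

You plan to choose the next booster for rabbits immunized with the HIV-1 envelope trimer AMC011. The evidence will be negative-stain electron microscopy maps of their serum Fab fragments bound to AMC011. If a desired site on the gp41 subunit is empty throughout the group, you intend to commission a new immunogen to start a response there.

Map each rabbit on the related AMC009 trimer too before ordering anything. In AMC011-immunized rabbits, it uncovers missed gp41 responses in a sizable minority of animals, so your redesign could be chasing a response that already exists.

Incubate 1 mg of Fab with 15 µg of trimer overnight, purify by size exclusion, and image. Keep the AMC011 maps, because AMC009 misses other responses, and read the two together as a lower bound. If the site appears, plan around an existing response in those animals. Otherwise, record it as "not detected with these probes" and pursue the redesign on that basis.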